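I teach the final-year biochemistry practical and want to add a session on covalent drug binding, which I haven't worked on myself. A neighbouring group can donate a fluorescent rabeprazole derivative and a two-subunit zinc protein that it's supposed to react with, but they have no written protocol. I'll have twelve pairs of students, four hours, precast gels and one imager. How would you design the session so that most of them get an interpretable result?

I'd have each pair label the protein, run one non-reducing gel, and compare fluorescence with Coomassie staining. Rabeprazole attaches to cysteine through a disulfide, so the signal should survive SDS but vanish with DTT. If the subunits resolve, students can also see which one reacts.

Add N-ethylmaleimide (NEM) just before the probe and label briefly. Otherwise free thiols can strip the dye or move it to the wrong subunit. Zinc-bound cysteines can largely resist NEM yet still capture the probe, though you'll need to check this for your protein.

Allow two days beforehand for a pilot, and ask the donors for the subunit sizes, zinc ligands, dye wavelengths and storage buffer. Desalt away any DTT, mercaptoethanol or TCEP. Start with 5 µM protein in 50 mM HEPES, pH 7.4, and 150 mM NaCl, without EDTA. Try 2 and 10 µM probe for 2.5 and 10 minutes at room temperature, with 0, 1 and 10 mM fresh NEM, loading 2 to 3 µg per lane. Choose the mildest condition giving a sharp band on one subunit, then have a colleague follow your handout.

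Give each pair five 20 µL reactions, all with your chosen NEM concentration: solvent only, probe for 30 seconds, probe for the full time, a duplicate of that treated afterwards with 50 mM DTT, and protein stripped of zinc with 2.5 mM EDTA and 1% SDS before adding NEM and probe. Stop reactions in SDS buffer with 10 mM NEM, before any DTT, and load unboiled. Dispense NEM yourself because it is toxic. Add a ladder and your own prelabelled control, so two pairs fit on a 15-well gel. For a 50 kDa complex, 1 mg covers the class and pilot.

Budget 40 minutes for briefing and setup, up to 30 for labelling, 20 for loading, 40 for running, 45 for imaging and rapid staining, and the rest for discussion. Six gels at five minutes each keeps the imager queue manageable. Always image before staining, as Coomassie quenches fluorescence, and let students photograph stained gels on their phones.

The likeliest class-wide failures are reductant in the loading buffer and degraded probe, so put out only non-reducing buffer and keep probe aliquots frozen in dry DMSO, protected from light. If the pilot is weak, try labelling it yourself with 25 to 50 µM probe at 37 °C and let students do the DTT comparison. Keep pilot images for anyone whose gel fails.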